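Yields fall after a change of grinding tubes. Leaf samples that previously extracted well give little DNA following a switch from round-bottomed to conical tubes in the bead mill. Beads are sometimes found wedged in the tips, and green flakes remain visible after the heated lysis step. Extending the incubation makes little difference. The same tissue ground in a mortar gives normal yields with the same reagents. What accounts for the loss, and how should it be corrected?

The loss is almost certainly due to incomplete grinding. Beads wedge in the conical tips and stop striking the tissue, leaving intact cells whose DNA is discarded with the debris. Longer incubation cannot compensate because lysis buffer does little to break cell walls, and the normal mortar yields clear both the tissue and the reagents.

1. Return to the original round-bottomed tubes, or equivalent 2 mL tubes rated for the mill. This alone should restore the yield.
2. Use the previous beads and settings. Otherwise, start with about 50 mg of leaf in small pieces, one 5 mm or two 3 mm steel beads, and two runs of 30 to 60 seconds at 25 to 30 Hz. Reverse the racks between runs to even out the grinding.
3. Keep frozen tissue brittle by prechilling the tubes and holders as the manufacturer allows. Make sure no liquid nitrogen is trapped inside before capping.
4. Inspect each tube before adding buffer. The beads should move freely and the tissue should be a fine powder. Refreeze and regrind any with flakes.

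To confirm the fix, split one leaf sample between conical tubes, round-bottomed tubes and a mortar, with three equal portions for each, and compare yields by fluorometry. The round-bottomed tubes should approach the mortar result. If they still leave flakes, reduce the tissue load and check for thawing before increasing the milling time, since excessive milling shears DNA.

If the conical tubes must be used, try a different bead size, such as one large enough to stay clear of the narrow tip, and test a few tubes for jamming and cracking. Mortar grinding remains the dependable fallback for scarce samples. Once yields recover, record the tube and bead specifications in the protocol so that a purchasing substitution does not bring the problem back.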